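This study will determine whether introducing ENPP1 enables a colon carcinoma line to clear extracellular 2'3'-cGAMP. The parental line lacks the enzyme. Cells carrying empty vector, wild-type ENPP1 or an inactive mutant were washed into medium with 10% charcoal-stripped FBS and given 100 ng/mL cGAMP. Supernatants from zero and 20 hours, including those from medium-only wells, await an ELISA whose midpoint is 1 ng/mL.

Charcoal-stripped FBS can be missing the cGAMP-degrading activity of ordinary serum, although the treatment is intended to remove small lipophilic compounds. We therefore predict final concentrations near 100 ng/mL in the medium-only, empty-vector and mutant groups. Substantial loss is expected only with wild-type ENPP1.

Each dilution factor will equal the predicted concentration divided by the assay midpoint. All baseline samples and the three stable groups will be run at 1:100. Diluting them for presumed serum degradation would risk unreadable controls. Final wild-type samples will be run at 1:100, 1:10 and the kit's minimum dilution.

For each well, recovery R will be the 20-hour concentration divided by its baseline. The primary outcome will be 1 − (R with cells / R in medium alone).

Because support for this stability is limited to a single commercial serum, we will first verify that medium-only recovery is nearly complete. Failure will prompt testing of another lot. Unexpected loss confined to control cultures will prompt a check for residual growth serum and a repeat with an ENPP1 inhibitor.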